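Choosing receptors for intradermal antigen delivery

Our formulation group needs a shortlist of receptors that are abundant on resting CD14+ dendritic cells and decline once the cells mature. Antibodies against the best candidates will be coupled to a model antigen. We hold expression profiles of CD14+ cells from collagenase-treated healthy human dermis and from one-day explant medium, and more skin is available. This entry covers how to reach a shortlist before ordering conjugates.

Do not rank receptors from the existing profiles. Digests contain both CD1c+ dendritic cells and CD1c− macrophages within the non-autofluorescent CD14+ gate, but essentially only the former emigrate. A macrophage receptor could therefore top the list and send the antigen to the wrong cell.

1. Prepare new digests with a type IV collagenase tested on your markers, because cleaved epitopes distort the gates.
2. Select live CD45+HLA-DR+CD3−CD19− singlets, then remove autofluorescent macrophages and XCR1+ cDC1 to clear unrelated populations.
3. **Sort CD14+CD1c+ cells from both digest and medium.** This matters most, because it makes the ranking compare one subset in two states. Leave out CD14−CD1c+ cells, which are cDC2.
4. Give each preparation its own fluorescence-minus-one controls. Accept dim CD1c staining, since culture lowers it slightly.
5. Pilot the yield, as double positives are scarce, and save the digest's CD14+CD1c− cells as a macrophage reference.
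6. Verify that fresh targets are CLEC5A-high, lack surface DC-SIGN and carry less Siglec-1 than macrophages. Keep lectins out of the gates, because several are lower on emigrants.
7. Confirm maturation with CD80 and CD86 as readouts only. Surface CD83 may stay negative.
8. Rank receptors from the matched samples. If the declining genes resemble the macrophage reference, investigate contamination before ordering anything.

Evidence for the split is limited, and other laboratories report mixed findings. Digest the spent explants to confirm that CD1c− cells stayed behind, and check that few reached the medium. Also culture each fresh subset for 24 hours to see that negatives do not gain CD1c.

Treat the shortlist as provisional. Digestion can start maturation and hide real declines, culture can alter receptors for other reasons, and inflamed skin may behave differently.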